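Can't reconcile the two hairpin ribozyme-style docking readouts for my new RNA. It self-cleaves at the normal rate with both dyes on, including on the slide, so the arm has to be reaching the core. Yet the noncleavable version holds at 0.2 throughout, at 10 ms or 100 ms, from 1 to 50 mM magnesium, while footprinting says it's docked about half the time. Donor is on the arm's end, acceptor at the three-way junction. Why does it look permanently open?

Most likely the arm docks normally and your dyes can't see it. A steady 0.2 only says that the two labeled sites stay apart. An arm pivots about its junction, so its tip stays roughly the same distance from an acceptor placed there. That fits the normal cleavage and the indifference to magnesium, whereas fast averaging between two different FRET levels should shift as magnesium favors docking.

Keep the donor and move the acceptor to the core, or to the end of the helix the arm docks against. Use a rough model to aim for about 35 to 45 Å docked and over 70 Å open with Cy3/Cy5. Try two sites about four base pairs apart, both clear of footprint protections, and recheck cleavage. That small shift puts the dye on nearly the opposite face of the helix and can change the docked signal considerably, so the best site has to be found by testing. Then compare each with a docking-disrupting mutant or no magnesium, either of which should remove the high FRET state.

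The other candidate is that the noncleavable modification weakens docking, which matters only if you footprinted a different version. The quickest check is to footprint the exact labeled, noncleavable RNA in imaging buffer. If protection persists, go ahead with moving the dye. If it disappears, change the block: a 2'-O-methyl often preserves the native sugar pucker better than a 2'-deoxy.

Screen the new pairs with a cuvette magnesium titration before making slides. If neither responds, attach the acceptor to a short oligo annealed to an extension on the core, so further positions are cheap to test.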